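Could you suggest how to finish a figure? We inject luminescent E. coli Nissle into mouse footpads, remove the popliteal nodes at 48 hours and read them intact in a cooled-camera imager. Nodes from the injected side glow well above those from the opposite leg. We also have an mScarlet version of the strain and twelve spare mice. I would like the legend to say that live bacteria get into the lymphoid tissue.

That legend needs histology, because your camera pools light from the interior, the capsule and any clinging lymphatics. Plating shares the weakness: outlying bacteria alone can give hundreds of colonies.

1. Give the mScarlet strain to ten mice, five for culture and five for sections at 48 hours. Give the other two nonfluorescent bacteria as background controls.
2. Fix and cryosection the imaging nodes untrimmed, cutting 10 µm lengthwise at several depths. Expected sightings equal the colony count times the fraction imaged, so low counts may demand the entire node.
3. Label with B220, CD3 and DAPI, then scan each section past its edges at about 40×.
4. Above all, tally intact bacteria per mouse in adjacent tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Report the share in those last two.
5. Confirm that colonies stay fluorescent without antibiotic selection.

Keep your legend if cultures grow and intact bacteria lie in the lymphocyte zones. If they only line the rim, write that they drained to the node by 48 hours.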